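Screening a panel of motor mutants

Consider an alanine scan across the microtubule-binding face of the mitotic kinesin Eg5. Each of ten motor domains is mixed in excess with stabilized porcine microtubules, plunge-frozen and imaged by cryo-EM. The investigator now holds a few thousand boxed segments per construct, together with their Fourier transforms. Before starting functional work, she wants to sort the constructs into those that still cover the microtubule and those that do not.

Sorting by the 80 Å layer line is tempting, but diffraction rewards regularity as well as abundance. In a simple model,

I ∝ f² × exp(−4π²σ²/80²),

where f is the fraction of sites filled and σ is the root-mean-square axial displacement in ångströms. At σ = 15 Å, a complete coat retains only a quarter of its intensity. Normalization to the 40 Å line cannot recover the loss. A rocking head still contributes mass outside the wall, however, and the following procedure measures that mass.

1. Record bare and saturated wild-type standards under the panel's conditions.

2. Examine the raw images, counting and excluding damaged polymers. A rough, furry outline suggests motors attached in varied poses.

3. Align and sum segments in real space with no selection for visible motors. View each sum beside both standards.

4. Average along the filament and scale the profiles to the wall, keeping protofilament number and defocus matched. Integrate the exterior density, M, and evaluate C = (M − M_bare)/(M_saturated − M_bare). The integration band must contain the entire blurred head. Neither peak height nor periodic contrast is a substitute, as blurring diminishes both.

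5. Independently, compare the 80 Å line in summed power spectra with that of the standards.

6. Derive a threshold from the spread of C across saturated replicates, estimating uncertainty by bootstrapping micrographs. A dense coat passes whether its line is strong (ordered) or weak (disordered). A construct becomes a candidate for rejection only if it also lacks density.

7. Settle disagreements and uncertain rejections by co-sedimentation under identical nucleotide and buffer conditions. A sample lacking microtubules reveals motor that pelletes by itself.

How often mutants bind in this disordered way is unknown. The score and threshold are proposals to be tested on one's own standards, and the most mobile heads may go undetected. When the sole aim is a high-resolution structure, the layer line remains a sensible filter.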